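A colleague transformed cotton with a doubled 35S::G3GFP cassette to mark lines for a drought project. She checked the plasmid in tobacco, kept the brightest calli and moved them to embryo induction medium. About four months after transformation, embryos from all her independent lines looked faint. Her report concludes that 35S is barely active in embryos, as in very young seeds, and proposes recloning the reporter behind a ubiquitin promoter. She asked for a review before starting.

The proposed construct keeps the part most likely to be responsible. G3GFP can be bright in tobacco and cotton callus and then turn pale in somatic embryos. The reason is unknown, but sfGFP and Clover remain strong in four-month embryos under doubled 35S. Low promoter activity in early zygotic embryos does not predict what somatic embryos will do.

She should change the protein first. Put sfGFP into the same vector with the same promoter, and regenerate several independent lines beside G3GFP lines and an empty-vector control. Image callus, stage-matched embryos and regenerated organs with fixed settings. At each stage, subtract the control background and divide G3GFP brightness by sfGFP brightness. A ratio that drops across lines implicates the variant. If both proteins fade, the promoter or tissue deserves investigation. This check matters because the known rankings are qualitative, come from one cultivar and do not exclude insertion effects.

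Meanwhile, she should keep her faint lines and test them by PCR and western blot. They may be perfectly usable transformants.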